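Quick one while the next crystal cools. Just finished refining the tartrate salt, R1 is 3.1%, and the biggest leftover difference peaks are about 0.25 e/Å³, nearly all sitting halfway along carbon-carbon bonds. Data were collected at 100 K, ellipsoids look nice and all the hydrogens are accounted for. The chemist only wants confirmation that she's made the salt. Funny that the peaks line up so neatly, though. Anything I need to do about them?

No, you can leave them alone. Those peaks are bonding electron density, which the usual spherical-atom model doesn't describe. Seeing about 0.25 e/Å³ at bond midpoints is normal for good 100 K data, and they stand out because there is so little else left unexplained. Aspherical refinement with NoSpherA2 in Olex2 would absorb much of it, but is unnecessary for this job.

What answers the chemist's question is the position of the acidic proton. If you found it on the base in the difference map, you have your salt. You can back that up from the bond list: a carboxylate has two similar carbon-oxygen distances near 1.25 Å, whereas a neutral acid group has one near 1.21 Å and one near 1.31 Å. Glance at both ends of the anion so you can tell her whether it's the tartrate or the hydrogen tartrate.

Run checkCIF as usual and send her the CIF and an ellipsoid plot, along with the ion ratio and any water of crystallisation, since she'll need those for the formula weight. A note that "the largest residual peaks lie at bond midpoints, consistent with bonding density" is plenty for the record, and you can get on with the next crystal.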